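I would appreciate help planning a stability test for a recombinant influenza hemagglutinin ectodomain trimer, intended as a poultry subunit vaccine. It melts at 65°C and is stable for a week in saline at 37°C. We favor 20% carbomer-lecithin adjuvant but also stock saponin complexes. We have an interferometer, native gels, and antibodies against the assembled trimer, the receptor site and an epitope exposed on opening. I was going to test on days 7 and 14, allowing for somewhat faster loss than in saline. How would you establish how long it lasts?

Move most of your sampling into the first three days. Carbomer-lecithin at 37°C can eliminate detectable binding to thermostable, unfixed HIV Env in that time, whereas saponin complexes leave about half after a week. Trimer-specific and receptor-site signals fall together. The evidence covers only a few Env trimers and the mechanism is unknown, so this pilot must establish whether hemagglutinin does the same.

1. Incubate duplicate samples in saline and in each adjuvant at its intended dose. Sample at 0, 2, 6, 12, 24, 48 and 72 hours and on day seven. Include adjuvant-only blanks. Test late samples at the lowest practical dilution, and be ready for background readings.

2. Measure all three antibodies. For the trimer and receptor-site antibodies, calculate retention as 100 × response at time t / untreated starting response, within the linear range. Never divide one by the other, because that conceals shared loss. Report the open-form response directly.

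3. Run native gels at each time and watch for smearing or disappearance. Open-form binding can remain absent while the trimer is destroyed, so it cannot demonstrate integrity.

4. If decay is too fast, change adjuvant or cross-link. Start with 0.5 mg/mL protein and 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity and repurify by size exclusion. Titrate the fixative against your antibody panel, since it can damage epitopes.

5. Repeat the time course with fixed and unfixed protein side by side. Melting temperature cannot replace this, because fixed trimer can outlast unfixed trimer that melts higher. If fixed protein keeps binding in adjuvant, simple assay interference is unlikely.

Finally, confirm your choice at the birds' higher body temperature. Rapid loss in vitro does not by itself show that a formulation will fail to protect them.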